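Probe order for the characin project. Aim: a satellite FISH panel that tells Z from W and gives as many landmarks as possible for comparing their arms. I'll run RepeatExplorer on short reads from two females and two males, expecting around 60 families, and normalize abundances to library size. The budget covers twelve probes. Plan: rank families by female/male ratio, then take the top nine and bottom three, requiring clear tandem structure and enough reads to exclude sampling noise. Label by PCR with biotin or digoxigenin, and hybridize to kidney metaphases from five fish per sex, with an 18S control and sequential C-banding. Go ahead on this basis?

A satellite's reads come from copies on the autosomes, Z and W, and sequencing merges these into one total. If A is the amount per haploid autosome set, the female/male ratio is approximately (2A + Z + W)/(2A + 2Z). A family concentrated on W scores high, while one confined to Z scores about 0.5. A family present equally on Z and W scores 1, exactly as an autosomal family does.

At the ranking step, the top nine will therefore favor repeats amplified on W, and the bottom three will favor repeats enriched on Z or simply variable among the four fish. Requiring enough reads removes sampling noise, but not individual differences in array size. The roughly 48 discarded families will include those shared evenly by Z and W, along with those whose sex-linked copies are swamped by autosomal ones.

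That loss matters on the slide. Comparing arms requires markers visible on both chromosomes, so that their order and distance from the centromere can be matched. Some W-enriched families may retain a detectable Z site, but the rule selects against balanced sharing. The likely result is a brightly marked W with few points of correspondence to Z.

The later steps are less troubling. Tandem arrays are suitable targets for PCR-labeled probes, 18S confirms that hybridization worked, C-banding helps identify a heterochromatic W, and five fish per sex help separate polymorphism from sex linkage. None of these can recover a family that was never ordered.

Sampling the middle of the ranking has its own risk, because many of those families will be purely autosomal, and read counts cannot say which. However, a few strongly biased probes should suffice to tell Z from W, so the remaining slots are better spent seeking shared sites.

The order should change to about four strongly female-biased families, two male-biased families and six abundant, clearly tandem families with ratios near 1. Hybridize those six first to female metaphases alongside a W marker, and carry forward to all ten fish those that mark either sex chromosome.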